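Cells that slip past a tool blur any comparison that assumes it caught them all. Early after a mouse heart attack, for example, most activated fibroblasts fail to light up with an activation reporter, probably because fluorescence trails the protein. The "negative" sample then contains many activated cells and looks misleadingly like the positive one.

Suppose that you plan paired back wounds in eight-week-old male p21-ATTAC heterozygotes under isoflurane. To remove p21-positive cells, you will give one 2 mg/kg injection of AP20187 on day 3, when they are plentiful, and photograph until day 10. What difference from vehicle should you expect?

Like that negative sample, your "depleted" group may contain the very cells it should lack. Expect little difference, even if they matter. This dose can slow closure in homozygotes but fail in heterozygotes, probably from inadequate caspase. And although waiting helps the heart reporter, it hurts here, because p21 appears from stored mRNA in about 90 minutes and matters most early. Other labs' findings are mixed, so verify this locally.

1. Breed homozygotes for drug and vehicle groups, confirming zygosity by genomic qPCR.
2. Give 2 mg/kg shortly before wounding, and include drug-treated wild types.
3. Count cells with p21 protein at 24 hours, keeping dermis and epidermis separate.
4. Compare areas on days 1–3, normalized to day 0.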